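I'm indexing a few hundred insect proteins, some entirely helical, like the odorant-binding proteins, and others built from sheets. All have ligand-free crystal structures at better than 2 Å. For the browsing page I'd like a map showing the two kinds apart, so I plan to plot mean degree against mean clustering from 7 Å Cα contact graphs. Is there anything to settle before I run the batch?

Helices and sheets both form contact triangles at 7 Å, whereas near 5.5 Å mainly helices do. Your map would therefore overlap because of the distance, even though the two averages are adequate. Scan 5.0–8.5 Å, keeping chain neighbours and stepping finely between 5 and 6 Å, since separation collapses by 5.0 Å. At each distance, fit a logistic regression on both averages. Choose using training families, verify on others, and report the usable range. For more latitude, link only consecutive residues, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides.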